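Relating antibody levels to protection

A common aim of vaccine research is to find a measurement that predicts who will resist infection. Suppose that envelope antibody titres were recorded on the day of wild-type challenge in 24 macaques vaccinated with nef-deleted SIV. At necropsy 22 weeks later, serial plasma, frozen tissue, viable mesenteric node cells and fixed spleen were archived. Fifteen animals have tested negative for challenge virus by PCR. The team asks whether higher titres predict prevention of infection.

The usual analysis compares titres in PCR-positive and PCR-negative animals, but the negative group may mix animals that resisted infection with animals that acquired and controlled it. A predictor of control could then be mistaken for a predictor of prevention. Resolve the outcomes first, using the protein absent from the vaccine.

1. Establish overt superinfection from confirmed challenge viraemia. Review strain-specific PCR on plasma, tissue DNA and cell-associated RNA. Rising anti-p27 titres are corroborative, although stable titres exclude nothing.

2. Choose Nef 15-mers overlapping by 11 residues, omitting everything the vaccine can encode. A repaired deletion invalidates this marker.

3. Expose node cells to the peptides at 5 µg/ml for about 14 hours with costimulation and a secretion inhibitor. Stain for CD3, CD4, CD8, IFN-γ, TNF-α and IL-2.

4. Calculate each cytokine combination's net response as stimulated percentage minus medium-only percentage. Begin with a 0.01% threshold, increasing it when counts are low or negative controls exceed it. Use vaccinated, unchallenged animals, supplemented by pre-challenge cells.

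5. Stain spleen with an antibody recognising only wild-type Nef. Read it blind alongside uninfected, vaccine-only and challenge-only sections. Negative staining does not cancel a T cell response, which can persist longer.

6. Place aviraemic animals with reproducible Nef responses, staining or trace challenge nucleic acid in a separate group, probable controlled or cleared infection. Reserve "no evidence of infection" for complete, valid negatives without an antibody boost. Otherwise negative animals with missing or borderline results are indeterminate.

7. Plot challenge-day titres by category. To address prevention, compare the wholly negative animals with those showing any evidence of infection, keeping the probable group visible.

These markers have little validation, and their sensitivity and specificity are unknown. Repeat the comparison with probable and indeterminate animals reassigned to see whether the conclusion survives. Even a robust association does not establish sterilising immunity.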